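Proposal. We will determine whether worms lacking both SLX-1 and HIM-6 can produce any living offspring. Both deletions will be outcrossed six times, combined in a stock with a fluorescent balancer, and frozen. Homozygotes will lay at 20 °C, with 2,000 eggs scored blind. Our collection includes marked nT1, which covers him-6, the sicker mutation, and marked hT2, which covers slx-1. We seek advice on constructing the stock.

Review. Most readers would worry about missing rare survivors, but 2,000 eggs are ample to detect even 1% hatching.

My concern is that the means of keeping the strain is being left as a matter of convenience. A balancer can influence the apparent fertility of descendants that have lost it, and because all the mothers share that origin, a biased count looks perfectly reproducible. The natural choice here would be to cover the sicker mutation with nT1. That route yields no viable progeny for this genotype, and you would wrongly conclude that survival requires at least one of the two proteins.

Balance the chromosome I mutation instead, making slx-1/hT2; him-6. Homozygotes from that stock give about 15–20% viable progeny. Nobody knows why the routes differ, and genetic background may contribute. Pick non-green L4s from green mothers, score only their broods, and compare with the roughly 36% expected if the mutations act independently. Separately, try to propagate the homozygotes for several generations, genotype the survivors, and repeat with a second allele. Please also commit to confirming any zero through a different balancer, or through unbalanced heterozygotes, before describing it as complete synthetic lethality.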